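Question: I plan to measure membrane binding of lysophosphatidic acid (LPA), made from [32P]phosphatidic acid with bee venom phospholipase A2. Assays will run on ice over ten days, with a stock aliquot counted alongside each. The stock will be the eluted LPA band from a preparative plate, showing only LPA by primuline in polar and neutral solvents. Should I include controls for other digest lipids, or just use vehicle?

Best answer: Most people would worry about decay, but counting the stock alongside each assay corrects for that.

More interesting is your reliance on a catalyst to perform a single conversion, since additional activities can turn a product into its relatives. Bee venom preparations can make monoglyceride from LPA, probably through phosphatase contamination. Having lost its 32P, that lipid is invisible, so one radioactive spot proves neither complete yield nor a clean extract.

To disturb binding, however, it must reach your membranes. Monoglyceride and fatty acid run far ahead of LPA on a phospholipid plate, and you take only the LPA band. Your purity criterion also uses a stain that needs no label. Use the ordinary vehicle control, and calculate doses from the stock's counts and decay-corrected specific activity.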